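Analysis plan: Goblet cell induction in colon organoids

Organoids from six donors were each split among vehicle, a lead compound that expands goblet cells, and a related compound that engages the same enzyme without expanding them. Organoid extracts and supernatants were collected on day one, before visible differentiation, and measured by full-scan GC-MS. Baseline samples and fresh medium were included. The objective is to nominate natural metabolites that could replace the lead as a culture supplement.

Eligibility. We will exclude medium components and changes shared with vehicle. Significant losses and gains will both qualify, because an active metabolite may be depleted by its own export.

Primary ranking. Log abundances will undergo ANOVA with donor as a block, followed by Tukey comparisons. Tier A requires the lead to differ from both other arms, with the related compound close to vehicle. Tier B contains remaining differences between the compounds, and tier C contains common responses. Fold change will not set priority, since even a huge response says little about goblet cells if both compounds cause it.

Supernatant review. Automated deconvolution can miss diluted secretions, so we will not require a match between extract and supernatant tables. Each candidate's quantifier ion will be integrated at its retention time in the raw files, without an abundance floor. Extracellular gains will raise priority, and nondetection will carry no penalty.

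Confirmation. The scheme has limited precedent, and losses may reflect slower synthesis. The exact nominees will therefore be tested across concentrations for goblet cell counts and viability.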